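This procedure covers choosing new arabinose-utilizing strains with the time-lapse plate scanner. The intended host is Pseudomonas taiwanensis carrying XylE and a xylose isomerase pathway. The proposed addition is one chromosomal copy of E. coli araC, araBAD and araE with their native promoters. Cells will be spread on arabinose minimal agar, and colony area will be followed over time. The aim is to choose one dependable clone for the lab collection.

Picking the largest colony in the last image risks banking a mutant under the name of the designed strain. In this host, araE delays growth on arabinose for long and irregular periods and selects for cells that have broken the gene. The delay appears to stem from overproduction of AraE.

1. Build a version containing only natively regulated araC and araBAD, without araE or its promoter. This step matters most. The host's existing uptake supports prompt growth, whereas keeping araE to a single copy does not prevent the lag.

2. Keep the proposed design as a comparator, and take at least two independent clones of each. The effect of araE has differed between laboratories, so it needs checking in our own strain.

3. Preculture all clones on glucose and freeze a portion of each. These stocks have not been selected on arabinose. Do not count healthy precultures as a pass, because the defect does not show on glucose.

4. Spread equal, countable numbers of cells on agar at the working arabinose concentration and on glucose agar. The glucose count tells you whether most cells or only a few go on to form colonies on arabinose.

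5. Scan both designs together for up to a week, protecting the plates from drying. A shorter run can confuse delayed growth with no growth.

6. Record appearance time separately from expansion rate, and compare the spread among clones. A colony that appears late may still expand quickly.

7. If a late colony is worth pursuing, purify and retest it. Sequence fast growers from independent cultures and rebuild the change in the unevolved parent, which tests whether that change explains the improvement.

8. Deposit the unselected stock of a clone that starts promptly and consistently. Choose one without araE unless the scans show that the gene helps.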